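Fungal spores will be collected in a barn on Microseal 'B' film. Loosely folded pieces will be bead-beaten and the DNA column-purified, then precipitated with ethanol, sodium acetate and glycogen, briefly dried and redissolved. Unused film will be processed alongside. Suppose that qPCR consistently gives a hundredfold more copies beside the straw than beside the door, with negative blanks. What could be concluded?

Fungal DNA in the reagents is the obvious concern, but the negative blanks dispose of it.

A sample caught on glue and later dried out of solvent raises another question, that of loss on the way to the assay. Soaking spores off film with ethanol and extracting only the residue can abolish the signal. The cause is unknown, but that failure belongs to a procedure in which solvent meets the film and the film is discarded before lysis.

Here the film itself is beaten, and its adhesive tolerates this, so recovery should resemble that of pipetted spores. The ethanol step acts on purified DNA, with salt and carrier, which is a standard precipitation. The ordinary reading therefore stands: about a hundred times more fungal target DNA settled on the film beside the straw.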